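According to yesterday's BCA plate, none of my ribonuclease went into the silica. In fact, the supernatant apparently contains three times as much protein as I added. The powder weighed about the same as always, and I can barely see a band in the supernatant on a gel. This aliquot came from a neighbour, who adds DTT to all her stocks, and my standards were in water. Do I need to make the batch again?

No, keep the batch. The DTT almost certainly explains that reading, because it reduces copper in the BCA reagent just as protein does, and standards in water don't correct for it. The faint gel band is better evidence and suggests that most of the ribonuclease went in. The normal powder weight fits too, though much of that is silica.

To confirm it, ask your neighbour for the DTT concentration and some of her storage buffer, dilute that as you did the aliquot, and run it in the BCA. It should turn purple without any protein. I wouldn't subtract this to rescue yesterday's numbers, since the background swamps the signal and changes as DTT oxidises.

The easiest way to get a loading figure is another gel, with the supernatant and washes beside stock dilutions representing 5, 10, 25, 50 and 100% of input, allowing for volume changes. Bradford also tolerates DTT, but ribonuclease A gives weak colour, so use the same protein in matched buffer for your standards. If you prefer BCA, first clean up the sample on a desalting column with a cutoff of 7 kDa or below, and treat a standard and buffer blank alike. Spin out any fine silica beforehand, and avoid relying on A280, as oxidised DTT absorbs there. If the supernatant has gone, release a few weighed milligrams of washed powder and measure that protein directly.

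Do check activity before using the batch for anything important. If this is RNase A, it depends on four disulfide bonds, which are fairly resistant while it is folded but can suffer during long storage in DTT. Compare released enzyme, her stock and a DTT-free stock at equal protein concentrations. I'd only remake it if the activity is too low for your purpose, and then from a fresh stock without reductant.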